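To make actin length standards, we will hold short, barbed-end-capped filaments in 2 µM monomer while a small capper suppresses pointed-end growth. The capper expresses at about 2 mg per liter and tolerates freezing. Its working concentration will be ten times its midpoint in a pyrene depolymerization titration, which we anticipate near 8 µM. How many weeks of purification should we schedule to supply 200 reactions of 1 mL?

Review: The schedule rests on a dose calibrated during disassembly but applied during assembly. An agent's power to stop something being built need not match its power to stop it coming apart, so a dose transferred between the two can be wrong by orders of magnitude.

In this proposal the calibration concerns subunit loss, while the standards require blocked addition. At 80 µM, you would need 16 µmol of protein. Were the growth midpoint 80 nM, the same tenfold margin would require just 0.16 µmol, and nearly all that purification would be wasted.

A gap that large is credible. Tropomodulin has similar midpoints in both directions, but some small cappers block growth at roughly 100- to 250-fold lower concentrations than they need to slow shrinkage. This is unexplained and known from a single family in vitro, so please don't simply divide your estimate by a hundred.

Instead, put an elongation titration ahead of any scale-up. Mix the capper with seeds (0.8 µM F-actin plus 8 nM capping protein), start growth with 2 µM monomer containing 8% pyrene-actin, and record initial slopes. Cover low nanomolar through micromolar doses, because a series centered on 8 µM could be saturated throughout. Fit the normalized rates for both midpoint and maximal inhibition, and check that the residual growth is acceptable for your standards. Then calculate the purification schedule from ten times that midpoint.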